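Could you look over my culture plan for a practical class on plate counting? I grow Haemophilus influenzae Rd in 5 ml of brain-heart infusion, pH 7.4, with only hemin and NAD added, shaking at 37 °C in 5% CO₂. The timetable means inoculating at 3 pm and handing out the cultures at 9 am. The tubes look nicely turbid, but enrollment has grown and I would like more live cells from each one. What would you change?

Most people would keep the broth near neutral and simply grow more. However, these cells acidify their medium, which probably reduces overnight survival. They grow well from pH 9.0, giving roughly four times as many live cells at 18 hours.

Titrate cooled, autoclaved broth to 9.0 with NaOH, filter-sterilize it, and add hemin and NAD just before inoculating. The evidence covers few conditions, so compare starts of 7.5, 8.5 and 9.0 with equal inocula on three days. Choose by plate counts from 9 am samples, because turbidity includes dead cells.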